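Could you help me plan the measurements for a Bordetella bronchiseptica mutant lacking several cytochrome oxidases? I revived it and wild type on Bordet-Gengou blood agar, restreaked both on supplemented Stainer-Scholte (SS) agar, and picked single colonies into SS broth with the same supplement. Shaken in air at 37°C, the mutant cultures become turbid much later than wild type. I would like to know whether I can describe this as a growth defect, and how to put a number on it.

A quick verdict that the blood plates caused this would throw away what is probably a real phenotype. That concern applies when a respiratory mutant goes straight from undefined agar into defined broth, changing nutrition and format together. A strain retaining only Cta1 fails that transfer, yet grows well after passage on SS agar. Your colonies already came from SS agar with the matching supplement, as did your control. You can go ahead with an ordinary growth comparison.

1. Raise at least three starters per strain from separate colonies, using your present route. Give the mutant enough time that both strains are actively growing when you use them.
2. Dilute each starter to an OD600 of 0.1 in one batch of warm SS broth. Keep flask size, fill volume and shaking speed identical, since aeration matters for oxidase mutants.
3. Incubate at 37°C and read OD600 every hour or two against a medium blank, diluting dense samples into the instrument's linear range. Wild type should reach stationary phase in about 12 to 18 hours. Follow the mutant until it also levels off.
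4. Plate serial dilutions on SS agar at the start, during growth and in stationary phase. Allow slow colonies time to appear. Counts matter especially after about 30 hours, when viability can fall with little change in turbidity.
5. For each flask, fit ln(OD600) against time over the straight portion. The slope is the growth rate, and doubling time is ln(2) divided by that slope.
6. Compare rate, lag and final yield separately, giving the variation among independent cultures. Late turbidity alone cannot distinguish slow growth from a smaller inoculum.

If the difference persists from equal starting densities, report it as a growth defect in SS broth under these conditions. Complementation is the usual way to tie it to the deleted genes.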